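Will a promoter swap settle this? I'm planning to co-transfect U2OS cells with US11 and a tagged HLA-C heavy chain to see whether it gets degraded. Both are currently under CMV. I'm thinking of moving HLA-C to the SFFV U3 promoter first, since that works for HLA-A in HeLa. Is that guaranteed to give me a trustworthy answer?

You're using U2OS, and SFFV is strong in many cell types, so no, it may not lower expression at all. The aim is sensible, though. In HeLa, CMV-driven class I can largely survive US11 binding and look falsely resistant, and that is a risk in your cells too.

Before cloning, try your existing HLA-C plasmid undiluted, fivefold down and twentyfold down, plus or minus constant US11. Top up with promoterless DNA and include HLA-A as a positive control. Check that expression per cell really drops, then work at the lowest level you can dependably quantify.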